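Grind up blood-vessel cells containing extra DLC1, a regulatory protein, and you might decide that it does nothing, since total activity of its target, Rho, is undiminished. In fact it blocks Rho activation at the bottom membrane. Active Rho elsewhere swamps that local loss.

Similarly, resting cells may seem barely better at surviving stress than cells that were dividing beforehand. But stress drives many dividers into rest, and their improved survival lifts their original group's average. Both measurements bury a strong effect among things that behave otherwise.

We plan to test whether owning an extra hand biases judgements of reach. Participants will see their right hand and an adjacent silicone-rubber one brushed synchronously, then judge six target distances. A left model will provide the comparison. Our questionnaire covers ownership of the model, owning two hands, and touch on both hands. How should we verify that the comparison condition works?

A single questionnaire total would also mix responsive and unresponsive parts.

- The total resembles the cell extract, or the mixed group's survival.
- Ownership is the effect sought, like membrane suppression or protection by rest.
- Double touch masks it, like Rho elsewhere or the newly resting cells.

The total would make the conditions look too alike, and a useful control might be abandoned. Fortunately, separating these parts needs no imaging.

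With the real hand visible, a wrong-sided model reduces ownership but can leave double touch about as strong, though a small decline remains possible. Base the check on ownership items alone, worded without "left" or "right", and use a paired t-test. Score touch separately, and do not count high touch ratings as a failure of the control.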